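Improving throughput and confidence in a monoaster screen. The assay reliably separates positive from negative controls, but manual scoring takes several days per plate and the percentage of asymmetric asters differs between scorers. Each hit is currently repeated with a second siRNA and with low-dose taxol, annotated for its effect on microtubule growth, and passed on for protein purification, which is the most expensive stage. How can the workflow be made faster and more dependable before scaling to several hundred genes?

Automate the scoring, and measure microtubule growth directly before purifying anything. Asymmetry can also reflect centrosome or cortical defects, and neither a second siRNA nor taxol rescue establishes a change in growth rate. Your annotations could even be backwards, since losing an assembly promoter can give the rescued asymmetry expected from losing an inhibitor, though perhaps not in every system.

Use CellProfiler to measure the offset between the pole and the chromosome centroid, normalised to aster radius. Validate this against a few hundred blinded, consensus-scored cells, then freeze the settings. Aim for 100 asters per well in three replicates, normalise to each plate's controls, and flag abnormal centrosomes.

Label confirmed genes as asymmetry hits, direction undetermined, until EB3 comet tracking, in about 15 cells from each of three experiments, or spindle regrowth after cold shows altered assembly. Purify those that also pass siRNA-resistant rescue, favouring proteins that localise to microtubules, and test for both promotion and inhibition. Track comets for your existing hits first, to learn how well asymmetry predicts growth and its direction before scaling up.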